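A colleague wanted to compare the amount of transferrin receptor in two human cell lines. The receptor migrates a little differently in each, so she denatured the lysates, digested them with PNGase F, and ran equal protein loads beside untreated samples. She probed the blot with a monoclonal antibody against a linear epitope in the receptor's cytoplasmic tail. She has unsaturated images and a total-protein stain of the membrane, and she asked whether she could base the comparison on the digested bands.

She can go ahead as planned.

Digested bands can mislead when a monoclonal antibody's epitope contains or borders an occupied N-glycosylation site. PNGase F turns the glycosylated asparagine into negatively charged aspartate, so the antibody meets an altered peptide. The lane can then go blank even if the antibody has no need for the sugar and that asparagine is not a mapped contact.

Her antibody binds the cytoplasmic tail. N-glycans are added in the lumen of the endoplasmic reticulum, and this receptor carries them on its extracellular domain, across the membrane from the epitope. PNGase F has nothing to convert in the tail. She therefore has no reason to change enzymes, buy another antibody or test synthetic peptides.

The ordinary analysis is sufficient.

1. Compare each digested lane with its untreated partner. The receptor should move down to about the same position in both cell lines. A leftover upper band suggests incomplete digestion and calls for repeating that digest.
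2. Inspect the membrane stain for even loading and transfer. Leave the region near 35 kDa out of the loading measurement, because the added PNGase F runs there.
3. Confirm with a lysate dilution series that the loads fall within the linear range of both the antibody signal and the stain.
4. Measure each digested receptor band, subtract local background, and divide by the total-protein signal for its lane.
5. Divide the normalized value for one cell line by that for the other. Repeat with independently prepared lysates, and report the ratio with its spread.

Digestion serves her purpose by bringing the receptor into comparable bands while leaving the antibody's binding site unchanged. She can read a reproducible difference between those bands as a difference in receptor amount.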